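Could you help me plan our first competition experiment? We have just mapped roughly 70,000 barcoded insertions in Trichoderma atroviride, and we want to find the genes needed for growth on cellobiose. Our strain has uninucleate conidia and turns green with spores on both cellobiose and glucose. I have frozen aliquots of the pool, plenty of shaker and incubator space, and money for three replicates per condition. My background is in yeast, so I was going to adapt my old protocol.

Grow the competition on agar and extract DNA from the newly formed conidia. Liquid mycelium can leave you with replicate correlations around 0.1, whereas about 0.6 is a reasonable target on plates. The suspected reason is that hyphae fuse and never remix as yeast cells do, so random head starts shape the biomass.

1. Revive an aliquot on rich agar with added amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Reserve a starting reference. Spread the remainder on minimal agar with 1% cellobiose or 1% glucose, in triplicate.
3. Allow about 84 hours at 28 °C for new conidia to mature. Harvest each replicate, mix it thoroughly, extract DNA, and sequence the barcodes.
4. Retain insertions in the central 90% of coding regions. Require three reads per barcode and twenty per gene, summed over the samples being compared.
5. Score each barcode as log2(final relative abundance / reference relative abundance), and average within genes.
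6. Call a hit only if fitness is below −1.5 and fitness divided by its estimated standard error is below −3, against both the starting reference and glucose. Your glucose plates screen out mutants that are simply bad at making spores.
7. Favor hits backed by several insertions, and confirm them with individual mutants.

Run a small version first, checking replicate correlations as well as depletion of known pathway mutants, since positive controls can work in a mostly noisy screen. The evidence for this design is thin, and timing, reference preparation, or shared sporulation effects could explain some of its advantage. Bigger inocula, deeper sequencing, and extra replicates might help, but remain untested.

With a library like yours, expect scores for perhaps a quarter of genes. For later projects, remember that this assay cannot address submerged growth or conditions that block sporulation, and that species with multinucleate spores need homokaryon purification first.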